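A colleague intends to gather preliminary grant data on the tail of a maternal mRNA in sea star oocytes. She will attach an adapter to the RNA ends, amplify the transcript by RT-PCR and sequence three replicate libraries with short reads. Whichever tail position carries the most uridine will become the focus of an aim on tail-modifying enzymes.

Review: Add a comparison with stage-matched ribodepleted RNA-seq. If this workflow inflates uridine at the tail's start in sea stars, as it likely does for sea anemone c-mos and cyclin, all three replicates will carry the same misleading peak. Reanalyzing them cannot rule that out. Gather a few dozen reads spanning UTR and tail, verify the boundary against the genome, and divide each position's uridine count by the tails reaching it. Build the aim around a peak only once both methods agree on its location and approximate size.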